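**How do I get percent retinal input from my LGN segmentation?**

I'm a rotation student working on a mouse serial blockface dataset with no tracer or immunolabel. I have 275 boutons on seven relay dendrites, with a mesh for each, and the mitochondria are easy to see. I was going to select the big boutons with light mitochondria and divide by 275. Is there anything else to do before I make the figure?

**Best answer**

Yes, you need to check what those boutons connect to. Your filter can also catch F2 boutons, the vesicle-filled terminals of interneuron dendrites. They overlap retinal boutons in size, and their mitochondria aren't reliably dark. Blockface images may not show the flattened vesicles that would give them away.

Drop the size filter, which loses small retinal terminals, and page through every pale or ambiguous bouton from end to end. **If it receives a synapse as well as making one, it's F2.** Otherwise, follow it back. Reject it if you reach a dendrite with presynaptic sites, count it in R if you reach an axon with consistently pale mitochondria, and count it in U if you can't tell. Plot the putative retinal share as R/275 to (R+U)/275.

Not every lab sees the same overlap, so note how many pale boutons you reclassify. If you skip the screening, your caption should say that these are putative retinal boutons and may include interneuron dendritic terminals.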